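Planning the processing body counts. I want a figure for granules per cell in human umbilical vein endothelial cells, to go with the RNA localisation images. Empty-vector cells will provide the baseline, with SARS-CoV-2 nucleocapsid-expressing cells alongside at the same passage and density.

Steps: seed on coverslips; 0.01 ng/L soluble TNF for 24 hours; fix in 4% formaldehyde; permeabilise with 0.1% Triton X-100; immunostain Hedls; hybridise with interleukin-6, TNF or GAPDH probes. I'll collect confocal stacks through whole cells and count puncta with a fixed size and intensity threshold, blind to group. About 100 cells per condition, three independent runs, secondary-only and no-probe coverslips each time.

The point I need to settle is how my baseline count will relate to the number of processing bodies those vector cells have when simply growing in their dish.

The baseline cells receive TNF, and inflammatory signalling can alter processing body numbers, so could the treatment shift my count? At 0.01 ng/L, or 10 fg/mL, the trimer is at roughly 0.2 femtomolar. That is on the order of one molecule per cell in a typical well, and about a millionth of a usual 10 ng/mL stimulus, so it should have no appreciable effect. Formaldehyde fixation preserves these granules, Hedls marks them well, and whole-cell stacks capture those outside any single plane. My baseline should therefore be a good estimate of the number of microscopically resolvable processing bodies in vector cells growing untreated at that density.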